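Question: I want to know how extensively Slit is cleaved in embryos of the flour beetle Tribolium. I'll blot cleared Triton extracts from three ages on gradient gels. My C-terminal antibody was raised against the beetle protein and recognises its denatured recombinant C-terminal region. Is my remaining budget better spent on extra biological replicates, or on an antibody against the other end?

Best answer: Cross-species recognition is the usual worry in beetles, but your antibody already recognises the beetle protein. What concerns me is judging a whole tissue from its soluble portion. Once a secreted protein is cut, its pieces may dissolve unequally, and any that stay attached to matrix leave with the debris. If the beetle C-terminal piece does so, every replicate will understate cleavage, and their agreement will make the error convincing.

For Tribolium this is only a suspicion, and even Drosophila results conflict for unknown reasons. The fly fragment can appear readily at about 80 kDa, or be rarely seen until collagenase exposes it at about 40 kDa. Its absence alone therefore doesn't measure cleavage.

Buy the N-terminal antibody, since an N-terminal fragment indicates cutting even without its partner. Inspect the whole C-terminal lane, including both fly positions, because beetle sizes may differ. If no fragment shows, extract the Triton pellet in hot SDS. Also dissociate some embryos gently, keep the medium, and incubate washed cells with and without roughly 1 mg/mL type VII collagenase, starting from the fly conditions of 20 minutes at room temperature. Blot medium, supernatants and pellets before calling the beetle protein uncut or its fragment degraded.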